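In conditional knockout mice made with the bacterial artificial chromosome (BAC) Camk2a-iCre line, Cre recombines in roughly 80% of striatal cholinergic interneurons. Treating this driver as specific to projection neurons can therefore make you underestimate deletion and assign a phenotype to the wrong cells. Deleting Tshz3, whose striatal expression is mostly cholinergic, removes the protein from about nine in ten expressing striatal cells while the interneurons survive.

The protein disappears because Cre acts in these interneurons or their precursors. Whether that activity is native or ectopic, brief or lasting, is unknown, but recombination is permanent. These cells make up under 2% of striatal neurons, so they are easily missed among labeled spiny neurons.

With this line, expect recombination in the rostral dorsal striatum by four to five weeks of age. For younger mice, other striatal regions or interneuron classes, viral Camk2a promoters and other Camk2a drivers, which can differ, measure it with a Cre reporter.

Ignoring these interneurons is still right if neither they nor their precursors ever express your gene. The ordinary littermate comparison also remains valid for asking only whether the knockout has a phenotype.

To predict the loss, co-stain for choline acetyltransferase (ChAT). Measure f, the fraction of protein-positive cells that are cholinergic in controls, and r, the fraction of cholinergic cells labeled in a reporter cross. If other expressing cells are spared and existing protein has cleared, about 1 − f × r of positive nuclei remain. This is a rough guide because loci recombine with different efficiencies.

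To separate cortical from interneuron contributions, first try cortical viral Cre or ChAT-Cre. However, ChAT-Cre also recombines outside the striatum, including in over 90% of basal forebrain cholinergic neurons. In mice, behavioral deficits from ChAT-Cre deletion of the histamine H1 receptor are rescued by re-expression in basal forebrain cholinergic neurons, but not striatal ones. Check whether cholinergic neurons outside the striatum express your gene. If they do, use a striatum-restricted manipulation or local rescue before attributing a phenotype to striatal interneurons.

Before assigning a phenotype to a cell type, co-stain matched striatal sections from knockouts and Cre-negative littermates for ChAT and your protein. Count cells positive for each separately per square millimeter, since protein loss with preserved ChAT density indicates deletion in surviving neurons. If the interneurons lose your protein, treat them as possible contributors and test their role with a more selective manipulation.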